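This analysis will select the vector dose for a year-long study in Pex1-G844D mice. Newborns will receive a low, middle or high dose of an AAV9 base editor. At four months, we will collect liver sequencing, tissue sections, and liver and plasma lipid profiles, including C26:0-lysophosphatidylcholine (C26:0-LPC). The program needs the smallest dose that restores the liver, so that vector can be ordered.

In these mice, liver and plasma C26:0-LPC remain at untreated levels for months while the liver recovers, even across a tenfold dose range. Requiring a decline would reject effective doses.

Each dose will instead be scored on corrected allele fraction, fat staining, total liver C26:0 and phytanic acid, against vehicle-treated mutants and wild types matched for age and diet. These measures show recovery, though which best predicts lasting health is untested. C26:0-LPC will be tabulated separately. We will order the lowest dose that corrects roughly half of alleles and brings the other three measures near normal.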